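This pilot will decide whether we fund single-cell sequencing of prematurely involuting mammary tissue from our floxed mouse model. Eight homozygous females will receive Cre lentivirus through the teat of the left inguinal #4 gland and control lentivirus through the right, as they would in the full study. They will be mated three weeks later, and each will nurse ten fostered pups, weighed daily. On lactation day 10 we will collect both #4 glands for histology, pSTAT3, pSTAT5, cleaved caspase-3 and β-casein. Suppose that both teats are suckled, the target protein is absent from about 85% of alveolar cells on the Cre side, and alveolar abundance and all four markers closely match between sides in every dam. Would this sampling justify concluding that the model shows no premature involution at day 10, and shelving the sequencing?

My first worry with a negative result is that the gene was never really lost, or that deleted cells died and were replaced by cells that escaped Cre. But the protein is absent from about 85% of alveolar cells in the very tissue being scored, and alveolar abundance is preserved. The remaining 15% might support their neighbours, but the full study would have the same mosaicism, so that would not rescue the sequencing.

Could suckling distort the comparison? An unused teat would cause local involution, but both are suckled. Pup weights could hide a failing gland because the other glands compensate, so I would give them little weight, and the conclusion doesn't need them. Patchy or early involution could escape one marker, but it is unlikely to leave pSTAT3, pSTAT5, cleaved caspase-3, β-casein and histology all unchanged. Eight dams would be thin for a small average effect, yet close agreement within every dam argues strongly against the overt phenotype I would want to sequence.

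That leaves the assumption that the right gland is a healthy reference, since two involuting glands would also match. The ductal trees are separate, so substantial Cre transfer is implausible, and nothing here suggests a systemic effect in dams nursing ten pups. Nor would shared involution be hidden. The planned sections will show directly whether the control side has expanded, secretory alveoli with nuclear pSTAT5 and few dying cells, so I see no need for another cohort. Involution could begin after day 10, but that lies outside the claim.

Yes, I would conclude with good confidence that this model, as induced, shows no premature involution at day 10, and I would shelve the sequencing.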